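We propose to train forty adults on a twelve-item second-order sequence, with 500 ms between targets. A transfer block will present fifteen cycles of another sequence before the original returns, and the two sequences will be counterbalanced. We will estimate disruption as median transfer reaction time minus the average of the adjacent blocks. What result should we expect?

Many reviewers would ask whether the new sequence is simply harder, but counterbalancing deals with that. I am more concerned that trials with different histories receive a single label. Whenever strongly and weakly affected cases share a category, its summary understates the strong ones. A fracture calculator that asks only whether someone has broken a bone underrates those who have broken several, for this reason.

Here the strongly affected cases are the first transfer trials. Predictions, judged from gaze, begin moving towards the new sequence within two or three cycles, leaving a dozen that probably show less disruption. Readjustment probably also slows the return baseline. Expect a positive score that falls short of the initial cost, by an amount not yet known.

Please plot each cycle's median correct reaction time. Preregister an early window of about 24 trials, starting after the two unpredictable opening trials, and subtract the final training cycles. Report adaptation separately, as early minus late transfer corrected for training drift, and analyse recovery on its own. If drift correction requires the return block, omit its first three cycles.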